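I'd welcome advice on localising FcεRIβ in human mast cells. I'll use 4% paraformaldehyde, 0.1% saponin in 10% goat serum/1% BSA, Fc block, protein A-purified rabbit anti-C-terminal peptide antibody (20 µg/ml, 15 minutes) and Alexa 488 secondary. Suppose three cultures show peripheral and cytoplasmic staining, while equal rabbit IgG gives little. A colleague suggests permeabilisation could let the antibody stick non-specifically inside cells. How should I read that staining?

Let's start with what routine intracellular staining assumes. It grew up on cells such as fibroblasts and lymphocytes, whose interiors hold little antibody once blocked. Mast cells could break that assumption, because their granules contain highly charged heparin that can bind antibodies, and they also carry Fc receptors.

For that stickiness to explain our picture, though, it would have to generate most of the signal. Equal rabbit IgG, processed identically, meets the same granules, receptors and secondary, yet gives little. Since our protein A preparation is essentially total rabbit IgG, that is a well-matched comparison, and general sticking looks minor.

Could the antibody instead recognise another protein? Control IgG cannot exclude that, but nothing here suggests it. The β chain's C-terminus faces the cytosol, so we need saponin even to see surface receptor, and we expect some β on internal membranes during assembly and trafficking.

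So we can reasonably read the staining as FcεRIβ at or near the plasma membrane, together with an intracellular pool. Our IgG control already answers the colleague's concern. Naming the internal compartment would take co-staining with markers, and loss of signal after β knockdown would make the identity definitive.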